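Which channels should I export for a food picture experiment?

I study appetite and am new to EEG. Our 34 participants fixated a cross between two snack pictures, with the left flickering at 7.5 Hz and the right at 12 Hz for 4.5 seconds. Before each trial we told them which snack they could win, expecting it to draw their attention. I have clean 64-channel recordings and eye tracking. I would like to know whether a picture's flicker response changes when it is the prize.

Export them all, and test prize versus non-prize across the scalp with a cluster-based permutation test.

People commonly keep the channels with the biggest response, opposite the picture. But your manipulation shifts spatial attention, whose effect can turn up on the same side as the picture. Choosing peaks from the average of both conditions prevents circularity, yet can still discard the channels that change. How often this happens is not well established, and effects on the opposite side occur too, so cover both.

Start by trimming 0.5 seconds from the beginning of each trial. Detrend and Fourier transform the last four seconds, which fit both frequencies exactly. With F denoting one condition's complex single-trial values at a tag, evoked power is |mean(F)|² and inter-trial coherence is |mean(F/|F|)|. Make a prize minus non-prize map for every person, picture side, and measure.

Next, build a neighbour list from your cap, making sure it bridges the midline. Calculate a paired t-value per channel, retain those with p < .05, and add up touching values that share a sign. Randomly reverse the signs of participants' complete maps at least 1,000 times, repeating the clustering and recording the biggest absolute total. Real clusters are significant if their absolute totals beat the 95th percentile of those records. Correct for having two tags and two measures.

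For comparable effect sizes, turn power into amplitude, average within the cluster, and use (prize − non-prize)/(prize + non-prize). Find each person's cluster with that person left out, or the number will be inflated.

Finally, view the two condition maps alongside the difference. Simple amplification makes the difference resemble the response, while displacement suggests a changed pattern. Neither pins down a brain source or a precise boundary. Inspect the bins around 12 Hz as well, because spontaneous alpha is stronger on the attended side. A picture-driven effect should be sharply concentrated at the tag.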